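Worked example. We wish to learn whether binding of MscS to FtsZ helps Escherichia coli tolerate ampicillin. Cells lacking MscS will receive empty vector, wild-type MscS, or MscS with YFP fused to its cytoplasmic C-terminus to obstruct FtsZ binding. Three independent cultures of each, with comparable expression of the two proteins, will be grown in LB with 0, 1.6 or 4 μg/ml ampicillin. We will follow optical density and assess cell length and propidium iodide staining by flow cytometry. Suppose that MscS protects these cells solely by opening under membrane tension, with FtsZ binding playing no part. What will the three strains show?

The misleading outcome would be a fusion that protects poorly despite normal expression, leading to the conclusion that FtsZ binding matters. Working backwards, the step that expression measurements cannot see is channel function, since seven YFP molecules on each heptamer might hinder assembly, gating or solute flow.

The structure makes a large defect unlikely. MscS senses tension and gates in its transmembrane region, while its C-terminus lies at the far end of the cytoplasmic cage. Solutes enter mainly through side portals, which a terminal tag need not cover. Deleting parts of the cage can damage the channel, but adding a protein to its end leaves the cage intact, and MscS generally tolerates C-terminal fluorescent fusions. To change the result, the tag would have to disable most channels or raise their opening threshold substantially. A modest change should matter little with many plasmid-expressed channels per cell. A hypo-osmotic shock rescue test in a strain lacking both MscS and MscL would confirm function.

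Optical density could also mislead, because low ampicillin concentrations produce filaments that keep adding mass without dividing. However, the length and propidium iodide measurements should distinguish elongation and damage from healthy growth, so this is unlikely to reverse the ranking.

Under the stated assumption, wild-type MscS and MscS-YFP should protect about equally, and both should outperform the empty vector. Without ampicillin, all three strains should look similar. With it, the empty-vector cultures should show poorer growth or earlier lysis and more propidium iodide-positive cells, probably most clearly at 4 μg/ml, with a smaller gap at 1.6 μg/ml. All three may elongate, since channel opening does not relieve inhibition of septal wall synthesis, but the two MscS strains should have similar length distributions. That pattern would correctly suggest that FtsZ binding is dispensable, provided the tag does obstruct it.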